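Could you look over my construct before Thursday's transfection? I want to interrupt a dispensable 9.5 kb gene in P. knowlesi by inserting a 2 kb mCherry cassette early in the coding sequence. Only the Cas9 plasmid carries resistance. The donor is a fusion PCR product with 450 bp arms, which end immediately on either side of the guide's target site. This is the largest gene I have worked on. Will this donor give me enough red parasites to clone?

The routine design of one guide and arms of around 400 bp has a weakness, which is that the edited fraction drops when the arms sit kilobases from the cut. If you were removing all 9.5 kb, I would ask for arms of at least 800 bp. Your arms border the target site, however, so the routine design suits this job. Longer arms would add very little.

1. Transfect your existing donor with the Cas9 plasmid and select as usual.
2. Allow roughly two weeks for the culture to reach 1% parasitaemia.
3. Count red parasites as a fraction, p, of all DNA-stained parasites. Wait until recovery, because unintegrated donor can fluoresce early on. Expect a clear majority, although only your own count will show how this guide performs.
4. Clone by limiting dilution and screen at least ln(0.05)/ln(1 − p) clones for a 95% chance of a positive. Six is enough if half or more are red.
5. Verify both junctions and check that the uninterrupted allele is absent.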